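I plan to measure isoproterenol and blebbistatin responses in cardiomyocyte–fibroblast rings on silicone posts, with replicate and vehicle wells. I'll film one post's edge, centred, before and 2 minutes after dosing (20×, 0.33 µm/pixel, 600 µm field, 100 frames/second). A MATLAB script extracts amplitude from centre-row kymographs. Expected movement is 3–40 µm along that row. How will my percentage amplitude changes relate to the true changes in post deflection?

Let's turn the movement into pixels and see whether the script has anything difficult to follow. At 0.33 µm per pixel, 3–40 µm is about 9–120 pixels. The edge starts in the centre with 300 µm on either side, so even our largest beat stays well inside the field. Because motion runs along the sampled row, the kymograph captures the full displacement.

Could we misread the smallest beats? If we allow roughly half a pixel to one pixel of error, that is 5–11% of a 3 µm beat and under 1% of a 40 µm beat. A true fall from 20 to 4 µm, or 80%, would read as roughly 78–82%. We would need beats of only a pixel or two for serious distortion. If blebbistatin nearly abolishes contraction, we should report that as below detection, but our expected range is well above this floor.

Could the largest, fastest beats outrun the camera? Moving 40 µm in roughly 100 milliseconds averages 4 µm, or 12 pixels, per frame, which a clear edge allows us to follow. We get about ten frames on the upstroke and always sample within 5 milliseconds of the peak, where the post is barely moving. That loses roughly 1% or less, and faster beating with isoproterenol changes it little. Finally, because we compare the same edge at the same focal height, any fixed scale error cancels in the ratio.

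So our percentage amplitude changes should match the true percentage changes in beat-to-beat post deflection essentially one to one. We can expect agreement within a few percentage points for most rings, widening to roughly ten when the starting beat is near 3 µm. The measurement is sound as planned.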